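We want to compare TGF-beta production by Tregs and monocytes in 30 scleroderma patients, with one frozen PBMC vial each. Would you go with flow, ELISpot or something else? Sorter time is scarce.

I'd use flow, staining for latency-associated peptide (LAP) and GARP. It separates Tregs from monocytes in one vial without sorting, although it measures cell-associated latent TGF-beta1 rather than secretion or activity. ELISpot on whole PBMCs can't identify the producing cell, and intracellular staining for mature TGF-beta is unreliable.

Thaw with DNase, rest for two hours and split each vial three ways, at roughly 1 to 2 million cells each. Stain one portion immediately for monocytes and baseline Tregs. Culture the others for 24 hours in serum-free medium in low-attachment plates, with and without anti-CD3/CD28, since Tregs display little LAP until activated.

Use an Fc block and stain for viability, CD3, CD4, CD25, CD127, CD14, CD16, LAP and GARP, then fix for FOXP3 and ideally Helios, which helps exclude activated conventional T cells. Put LAP in PE or APC and include fluorescence-minus-one controls. Add CD41 too, because platelets carry both LAP and GARP and stick to monocytes, a real concern in scleroderma. Two washes at 200 g for ten minutes remove many free platelets.

Report percentage positive and background-subtracted median fluorescence for each population. Comparisons between patients within a cell type will be firmer than a direct ranking of Tregs against monocytes, which differ in size, autofluorescence and activation requirements. Some surface LAP may also be picked up from other cells, so check TGFB1 transcript in a few bead-enriched samples before calling it production. Pilot on healthy cells, then run batches of six to eight with a shared reference donor.

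If secretion is the essential endpoint, use CD14 beads followed by magnetic Treg enrichment. Culture equal numbers serum-free for 48 hours, with and without stimulation, and measure acid-activated supernatants by TGF-beta1 ELISA against a medium blank. A vial may yield only tens of thousands of Tregs, so check detectability first. If that falls short, TGFB1 qPCR works on few cells, though it tracks secretion poorly.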